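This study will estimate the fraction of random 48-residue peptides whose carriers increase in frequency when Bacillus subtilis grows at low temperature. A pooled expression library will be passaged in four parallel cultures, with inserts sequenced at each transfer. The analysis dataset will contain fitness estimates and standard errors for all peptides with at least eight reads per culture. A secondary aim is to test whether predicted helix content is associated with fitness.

Sequence families will be the units of analysis, because near-identical variants can pass read filters in every culture, distorting rates and understating uncertainty. We will calculate pairwise edit distances, including flanks, and apply single-linkage clustering at a cutoff where membership is stable. The member with the lowest standard error will represent each family. The hit rate among detectable families will be the proportion of representatives rising significantly, with a binomial interval based on the family count. The helix regression will include family as a random effect. We will report sequence totals, family totals and family sizes.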